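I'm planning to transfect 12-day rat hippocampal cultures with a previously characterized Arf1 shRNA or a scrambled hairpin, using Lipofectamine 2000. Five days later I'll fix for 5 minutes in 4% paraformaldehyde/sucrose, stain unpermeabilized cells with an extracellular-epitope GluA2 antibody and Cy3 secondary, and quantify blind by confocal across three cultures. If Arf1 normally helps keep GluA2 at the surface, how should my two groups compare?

Your Cy3 signal reports GluA2 epitopes that the antibody can reach, which on intact cells means surface receptor. Fixation could let some antibody reach internal pools and mask a redistribution, but this would need substantial leakage. Five minutes in paraformaldehyde/sucrose without detergent generally leaves membranes largely impermeable to antibodies. A sister coverslip stained for an intracellular protein such as MAP2 will confirm that.

Untransfected neurons carry the same signal, and Lipofectamine reaches only a small minority of cells at this age. Whole-field averages would therefore dilute the effect badly. With the usual fluorescent marker on or alongside the hairpin plasmid, you can trace transfected dendrites by confocal, and crossing processes should contribute little.

If Arf1 had no role, you would expect the groups to match, unless the hairpin lowered GluA2 through unintended silencing or stress. The scrambled control covers transfection and general hairpin burden, though not sequence-specific effects. To mislead you, such an effect would have to change surface GluA2 about as much as the knockdown itself. That is possible, but with a previously characterized hairpin and healthy-looking neurons there is no particular reason to expect it. Rescue with shRNA-resistant Arf1 would be the natural way to secure the attribution.

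If Arf1 helps keep GluA2 at the surface, your knockdown neurons should show lower Cy3 intensity per unit dendritic area than scrambled neurons, while untransfected neighbours look alike in both groups. Five days should be enough for depletion and receptor redistribution, and I would expect a partial reduction. Total GluA2 staining in permeabilized sister cultures would then tell you whether the receptor has moved inside or is less abundant overall.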